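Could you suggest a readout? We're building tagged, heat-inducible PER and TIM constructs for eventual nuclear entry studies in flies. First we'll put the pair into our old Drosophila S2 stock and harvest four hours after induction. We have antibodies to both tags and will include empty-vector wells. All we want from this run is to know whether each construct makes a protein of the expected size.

Most people would worry about mistaking a host protein for your product, but your empty-vector wells will expose cross-reacting bands.

More interesting is your reliance on an uncharacterised stock, since a host's history can masquerade as a result. The Bacillus strain WB800, for instance, harbours old vector DNA that can make a plasmid PCR positive without transformation. Some S2 sublines appear short of the transport protein importin α1, leaving PER and TIM lingering in the cytoplasm, and yours could be among them.

To mislead you, though, that shortage would have to affect what you're asking. You want size, and a full-length protein is full-length on either side of the nuclear envelope.

Use an ordinary immunoblot. Lyse whole cells directly in SDS sample buffer, run them on a low-percentage gel beside size markers and the empty-vector sample, and probe for each tag, allowing for modest shifts from phosphorylation. The transfection can stay as planned.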